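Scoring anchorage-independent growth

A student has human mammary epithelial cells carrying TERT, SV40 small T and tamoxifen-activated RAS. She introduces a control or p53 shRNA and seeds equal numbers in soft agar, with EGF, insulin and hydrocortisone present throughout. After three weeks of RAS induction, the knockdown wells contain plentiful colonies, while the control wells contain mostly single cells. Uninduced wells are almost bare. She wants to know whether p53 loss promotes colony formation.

Begin by inspecting the induced controls. In this type of cell, an uninterrupted supply of EGF, insulin and hydrocortisone can support so many colonies despite intact p53 that knockdown appears to do nothing. When that happens, the remedy is to omit all three for the first three days in agar, with RAS induced, and then restore them.

Here the controls remained mostly single cells in complete medium. There is no high background to conceal an effect, so the student should keep her medium and analyze the plates she has.

She should apply one size threshold to every well and count with the sample labels hidden. She should then average technical wells within each biological replicate and compare the lines across independent replicates, reporting the difference with its confidence interval. The uninduced counts belong alongside these, as do the routine checks of knockdown and RAS activation. A second p53 hairpin would help exclude an off-target effect.

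If the difference is reproducible, she can conclude that p53 knockdown promotes RAS-driven colony formation in complete medium.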